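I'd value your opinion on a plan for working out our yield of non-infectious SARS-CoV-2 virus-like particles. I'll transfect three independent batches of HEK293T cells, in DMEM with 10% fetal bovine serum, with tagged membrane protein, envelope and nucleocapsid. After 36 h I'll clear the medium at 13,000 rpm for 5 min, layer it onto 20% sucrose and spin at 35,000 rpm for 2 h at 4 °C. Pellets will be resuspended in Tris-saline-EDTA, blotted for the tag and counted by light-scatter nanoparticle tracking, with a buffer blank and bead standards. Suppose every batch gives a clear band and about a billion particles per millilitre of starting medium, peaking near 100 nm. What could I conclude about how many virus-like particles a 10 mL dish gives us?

Your two measurements need not describe the same objects. The blot shows that tagged protein pellets, while light-scatter tracking counts anything of suitable size that scatters enough light.

The main difficulty is what else comes down. Medium with 10% fetal bovine serum contains abundant bovine vesicles and protein aggregates, and HEK293T cells add their own vesicles over 36 hours. Many survive your clearing spin, pass through 20% sucrose and appear near 100 nm. The cushion removes much of the soluble protein and light lipoprotein, but it does not separate vesicles from virus-like particles. Background would need to be around a tenth of your count or less to be negligible. As a rough estimate, such medium can yield hundreds of millions to billions of particles per millilitre without any viral protein, so it could explain most of your signal. The buffer blank and beads check the instrument, and all three batches would share this background.

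The band doesn't resolve this, because a small minority of particles could give a clear signal. Overexpressed membrane protein can also leave in exosomes, so even tag-positive particles are not necessarily assembled virus-like particles.

You could conclude that a dish yields about ten billion recovered particles of all kinds, and that the preparation contains tagged protein. That is only a loose ceiling on recovered virus-like particles, whose number could be far lower. Process unconditioned complete medium and medium from empty-vector transfections identically to size the background, remembering that viral proteins may themselves change vesicle release. Collecting in serum-free or vesicle-depleted medium will help. For an actual yield, use density-gradient fractionation to look for co-migrating membrane protein and protease-protected nucleocapsid, then establish the virus-like fraction by immunogold electron microscopy or calibrated single-particle fluorescence.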